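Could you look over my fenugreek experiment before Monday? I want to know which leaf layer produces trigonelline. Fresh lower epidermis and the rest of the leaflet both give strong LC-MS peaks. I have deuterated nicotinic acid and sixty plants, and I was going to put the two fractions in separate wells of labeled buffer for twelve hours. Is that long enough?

Change the order first: stand whole leaves with their petioles in the label, then peel and freeze at each harvest. In lupin, hours in medium strip isolated epidermis of almost all its alkaloids, making a producer look idle. Whether fenugreek does this needs checking, by measuring unlabeled trigonelline in fresh and incubated peels.

Try harvests at 0, 6, 10, 18 and 24 hours. Look for an early lead in both the amount and the fraction of labeled trigonelline that labeled nicotinic acid levels cannot explain. Fast import could mimic that lead, so verify it with biosynthetic gene expression in fresh tissue.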